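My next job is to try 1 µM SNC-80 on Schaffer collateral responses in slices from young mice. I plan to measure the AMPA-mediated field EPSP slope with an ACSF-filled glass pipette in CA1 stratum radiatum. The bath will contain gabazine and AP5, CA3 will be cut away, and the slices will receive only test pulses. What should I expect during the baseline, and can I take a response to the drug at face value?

These are the cells and the drug for which pipette contents can decide the answer. During whole-cell recording without spermine, their AMPA currents more than double in around ten minutes, after which SNC-80 seems to do nothing. My electrode, though, sits outside the neurons. Their membranes stay intact and they keep their own polyamines, so there is nothing for me to replace.

I therefore expect no rise from washout. If the slope creeps upward, I'll look at the usual suspects, such as slice recovery, temperature and electrode position, and I'll watch the fiber volley for changes in recruitment.

An increase in drug is plausible, but different labs get different results with opioids here, so I need to see it for myself against time-matched vehicle slices. With gabazine present throughout, an increase would mean that the effect doesn't require GABA-A disinhibition. If the slope stays flat, I can't blame lost spermine.

I'll fill the electrode with plain ACSF, collect twenty stable minutes, apply the drug and read the normalized slope in the usual way.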